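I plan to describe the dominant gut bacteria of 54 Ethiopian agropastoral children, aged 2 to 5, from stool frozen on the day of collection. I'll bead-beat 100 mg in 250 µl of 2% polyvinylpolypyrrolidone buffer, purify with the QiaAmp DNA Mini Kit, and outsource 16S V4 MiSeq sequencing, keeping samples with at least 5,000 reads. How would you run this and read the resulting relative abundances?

The obvious reading is that the most abundant sequences represent the children's dominant gut bacteria, and same-day freezing, bead-beating and V4 sequencing suit that purpose.

What could undo it is bacterial DNA from reagents or handling, which is amplified along with the sample. To alter the dominant taxa, however, it would have to rival the stool DNA in quantity. As a rough estimate, 100 mg of stool holds a billion to ten billion bacteria, whereas reagent background typically amounts to hundreds or thousands of genome copies. Even with poor recovery, stool wins by several orders of magnitude.

I would keep samples frozen until extraction, homogenise before weighing, use identical bead-beating throughout, and include the usual extraction blank and mock community. After sequencing, trim primers, denoise and merge reads, remove chimeras, assign taxonomy against SILVA, and discard chloroplast and mitochondrial sequences. Apply your 5,000-read cutoff after filtering and report how many children remain. At that depth, a taxon at 1% yields about 50 reads, which is ample for detecting dominant groups.

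Convert counts to proportions within each child, then report the median, interquartile range and prevalence of the leading families and genera, with a stacked bar for each child. These values are shares of 16S sequences, not absolute cell counts.

The straightforward reading holds, and you can report the abundant taxa as the dominant bacteria in these children's stool.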